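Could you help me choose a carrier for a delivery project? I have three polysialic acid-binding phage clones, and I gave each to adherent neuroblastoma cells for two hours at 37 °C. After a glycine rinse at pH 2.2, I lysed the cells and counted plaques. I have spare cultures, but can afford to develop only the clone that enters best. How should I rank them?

Repeat the assay before ranking. Acid can injure cells while leaving phage attached, so your winner might just be the stickiest. Proteases inactivate such phage only partly.

Displace it with three five-minute incubations in fresh medium containing 1 mg/mL soluble polysialic acid at 37 °C, then wash five times with PBS. For each clone, titer lysed cells and identically treated, unlysed cells. Rank by lysed minus unlysed titer, at equal input and cell number. Clones may release differently, so trust each difference only if the unlysed titer is comparatively small.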